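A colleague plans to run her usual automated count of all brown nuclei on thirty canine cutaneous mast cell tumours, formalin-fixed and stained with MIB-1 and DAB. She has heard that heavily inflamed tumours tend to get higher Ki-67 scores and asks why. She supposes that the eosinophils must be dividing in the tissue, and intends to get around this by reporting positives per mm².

Inflamed tumours do tend to score higher, in density too. Granulocytes do not divide, so their weak staining is probably nonspecific. Counting them and labelled reactive stromal cells may explain the rise, but faster tumour growth could too. Dividing by area removes no false positives.

She should identify about 100 software positives on a few inflamed slides. If weakly stained non-tumour cells are common, she can try adding strong nuclei per mm². Either way, she should flag as unreliable any tumour with abundant reactive stroma or inflammatory cells exceeding 10% of tumour cells.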